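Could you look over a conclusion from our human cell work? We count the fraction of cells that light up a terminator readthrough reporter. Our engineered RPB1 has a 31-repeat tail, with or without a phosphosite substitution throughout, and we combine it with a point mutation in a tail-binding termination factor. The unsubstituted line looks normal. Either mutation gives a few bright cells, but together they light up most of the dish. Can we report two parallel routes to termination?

Not yet. Human RPB1 has 52 repeats, so your shortened tail is a third mutation. It could look harmless alone yet make two defects in one pathway synergize.

Rebuild the substitution throughout a 52-repeat tail at the endogenous locus. Measure wild type, both singles and the double at each length, with replicates and uncertainty. With negligible background and single-mutant fractions a and b, independence predicts a + b − ab, and epistasis about max(a, b). Assign pathways from the full-length result. Evidence for this reversal comes from one yeast protein pair, so let your rebuilt lines decide.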